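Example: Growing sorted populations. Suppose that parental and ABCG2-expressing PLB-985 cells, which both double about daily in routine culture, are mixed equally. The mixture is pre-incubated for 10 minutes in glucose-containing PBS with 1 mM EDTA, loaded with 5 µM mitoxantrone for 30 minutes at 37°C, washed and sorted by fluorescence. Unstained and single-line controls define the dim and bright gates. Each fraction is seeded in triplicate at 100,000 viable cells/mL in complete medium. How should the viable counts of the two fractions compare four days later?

Four undisturbed doublings would take both fractions to about 1.6 million cells/mL, but that assumes the stain is harmless. Mitoxantrone is a DNA intercalator and topoisomerase II poison that inhibits leukaemia cell growth at nanomolar concentrations in continuous exposure. Thirty minutes at 5 µM is a substantial pulse, and washing will not end it, because the drug stays bound inside cells. Your bright gate selects precisely the cells that retained most, mainly the parental ones. They can look viable at seeding and then arrest and die over the following days. ABCG2 lowers the dose in the dim cells, although probably not to a harmless level.

EDTA exposure and sorting could also delay growth, but these stresses are brief and shared, so they should contribute little to any difference.

Expect the dim, ABCG2-rich fraction to have far more viable cells on day four, probably severalfold or more. The bright fraction will probably be near or below its seeding density, while the dim one may still fall well short of 1.6 million/mL. This would reflect unequal drug injury, not an intrinsic growth advantage. To recover healthy cultures, sort with a surface ABCG2 antibody or a less toxic substrate such as PhenGreen diacetate, checking growth against mock-stained, sorted cells.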